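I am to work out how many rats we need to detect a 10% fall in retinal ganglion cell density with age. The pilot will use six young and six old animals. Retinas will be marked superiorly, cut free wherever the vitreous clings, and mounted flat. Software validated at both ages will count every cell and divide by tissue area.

Miscounting is the obvious fear, but the validation covers that. What bothers me is that a preparation step decides how much of each specimen gets measured. When the part left behind is unlike the rest, the remainder misrepresents the whole. Wound fluid filtered in urea alone looks poorer in peptides than it is, probably because some stay stuck to proteins or the membrane.

Our leftovers will be retinal edge, with about 500 cells/mm² against 1,500–3,000 further in. Variable trimming will add scatter to my pilot, and if old retinas lose more, it will mask their decline. I could budget for many animals and still miss the effect.

Losing sparse periphery raises density and lowers totals even with perfect counting, so my variance must come from matching anatomy. I will close the relief cuts computationally, align all twelve outlines on the optic disc and superior mark, and keep only the region present in every one. One density per rat from that region goes into the sample size calculation, and the main experiment gets the same analysis.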